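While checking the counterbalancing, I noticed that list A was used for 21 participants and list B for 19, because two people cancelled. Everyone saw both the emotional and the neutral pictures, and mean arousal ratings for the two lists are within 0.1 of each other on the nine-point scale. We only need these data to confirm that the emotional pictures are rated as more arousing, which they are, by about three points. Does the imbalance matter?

No, a split of 21 to 19 doesn't matter here. Everyone saw both picture types, so the comparison is within participants, and a list difference of 0.1 is tiny beside your three-point effect. Weighting the lists equally would barely change the result, so there's no need to replace the cancellations or drop anyone.

Keep all 40, run a paired t-test on each person's mean emotional and neutral ratings, and report the difference with its confidence interval. In the methods, just state that 21 participants received list A and 19 received list B.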